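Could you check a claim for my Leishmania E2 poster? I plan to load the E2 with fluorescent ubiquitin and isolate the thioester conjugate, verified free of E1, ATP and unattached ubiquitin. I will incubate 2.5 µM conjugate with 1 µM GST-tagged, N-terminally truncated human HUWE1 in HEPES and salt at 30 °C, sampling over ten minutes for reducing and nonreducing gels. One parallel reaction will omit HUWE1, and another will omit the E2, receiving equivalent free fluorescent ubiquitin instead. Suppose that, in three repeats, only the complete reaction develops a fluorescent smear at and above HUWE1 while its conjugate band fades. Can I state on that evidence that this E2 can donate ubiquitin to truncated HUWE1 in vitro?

We should first ask whether anything besides the E2 could put fluorescent ubiquitin on HUWE1. Carried-over E1 and ATP would be the usual worry, since they could keep charging any contaminating enzyme, but our conjugate is verified free of both. The only activated ubiquitin we supply is already attached to the Leishmania E2. If the HUWE1 preparation could somehow use ubiquitin released during the incubation, or if the label simply stuck to it, we would also see a smear in the free-ubiquitin reaction.

The fading conjugate band would prove little alone, because thioesters hydrolyse. Hydrolysis gives free ubiquitin near the bottom of the gel, though, and cannot explain fluorescence at HUWE1's size. Spontaneous aggregation or self-modification of the conjugate should appear without HUWE1 too. Could HUWE1 instead stimulate chains on the E2 that happen to run high? With only 2.5 ubiquitins per ligase and no recharging, we would expect those to form a ladder rising from the E2, whereas our smear begins at HUWE1.

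We might also wonder where the ubiquitin lands. Comparing reducing and nonreducing gels will help distinguish thioester from stable linkages, but either counts as donation. A catalytic cysteine mutant would matter if we were claiming a particular route, which we are not. Some ubiquitin could end up on GST lysines, but with a HECT ligase that would ordinarily follow transfer through its active site, so the tag does not offer a convincing rival explanation. Finally, pairing a parasite E2 with a shortened human ligase says little about infection, but our wording already confines the claim to that construct in vitro.

Yes, we can state it with confidence. Given that result in three repeats, the evidence supports saying that this E2 can donate ubiquitin to GST-tagged, truncated human HUWE1 in vitro, and the experiment can go ahead as planned.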